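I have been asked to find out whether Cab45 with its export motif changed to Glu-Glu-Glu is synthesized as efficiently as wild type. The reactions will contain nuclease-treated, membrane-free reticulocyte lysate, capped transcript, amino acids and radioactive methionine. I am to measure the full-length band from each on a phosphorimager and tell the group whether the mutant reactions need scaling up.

My first question is whether the two bands will represent comparable species. When Cab45 is translated with semi-permeabilized human cells, this substitution stops the adjacent sequon from being glycosylated, though the signal peptide still comes off. The mutant then runs below wild type, and I could box the wrong band. Not every lab sees such mutants lose the sugar, so with ER present I would check by PNGase F digestion and, if necessary, use a glycan-free pair.

But these reactions contain no membranes. Oligosaccharyltransferase and signal peptidase both reside in the ER membrane, so both products will remain uncleaved, unglycosylated precursors. A digest would have nothing to remove, and Asn-to-Gln constructs would control for nothing. The ordinary yield comparison is right.

1. I will check that both transcripts are intact, measure their concentrations and add equal molar amounts to one master mix.
2. I will set up three reactions per construct and a blank without RNA, then incubate them together at 30°C for the same time.
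3. I will stop them together, treat with RNase to clear labeled tRNA species, and load equal volumes on one SDS gel.
4. I will dry the gel and keep the exposure within the imager's linear range.
5. I will box each full-length precursor and subtract the matching region of the blank lane. The substitution neither adds nor removes methionine, so the signals are directly comparable.
6. I will divide the mean mutant signal by the mean wild-type signal, then repeat with fresh transcripts to make sure that a poor RNA preparation is not setting the ratio.

I will report that ratio as the relative yield of the two existing constructs, and scale up the mutant reactions by its reciprocal if it is reproducibly below one.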